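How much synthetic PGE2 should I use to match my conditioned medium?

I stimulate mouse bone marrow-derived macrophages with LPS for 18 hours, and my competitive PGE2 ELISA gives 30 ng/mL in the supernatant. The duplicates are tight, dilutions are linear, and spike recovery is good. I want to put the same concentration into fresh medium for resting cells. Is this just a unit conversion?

The conversion gives about 85 nM, but verify the concentration by isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS) first. ELISAs can noticeably overstate PGE2 from activated macrophages. The likely, though unproven, reason is that the antibody also detects PGD2, thromboxane or other cyclooxygenase products.

Your controls cannot exclude this, since cross-reacting lipids can dilute linearly and leave recovery intact. Indomethacin would not settle it either, because it suppresses them along with PGE2. A lipidomics core can help with these steps.

1. Remove the cells and snap-freeze the supernatant at once, saving matched aliquots for ELISA.
2. Before extraction, add a known 2–3 ng of PGE2-d4 to each 1 mL sample to account for losses.
3. Extract with acidified isopropanol and hexane, then hexane again, then chloroform and methanol. Combine the organic layers, dry them, and redissolve in 100 µL methanol.
4. Use a C18 column and negative mode, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. PGD2 has the same transition as PGE2, so verify separation with authentic standards.
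5. Keep peaks with a signal-to-noise ratio of at least five and at least seven points across them. Include medium blanks and known PGE2 spikes.
6. Read nanograms from the PGE2/PGE2-d4 area ratio against a standard curve from the same run. Divide by the starting volume and dose at that concentration, using 2.84 nM per ng/mL.

Experience varies between labs, and your kit may be fine. Divide ELISA by LC-MS/MS for each pair and look for ratios near one. Any correction applies only to those cells and that treatment.

If you cannot get instrument time, report "immunoreactive prostaglandins" and titrate down from 85 nM in threefold steps over about a hundredfold range, without calling any dose matched. The kit is still useful for following relative prostaglandin output.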